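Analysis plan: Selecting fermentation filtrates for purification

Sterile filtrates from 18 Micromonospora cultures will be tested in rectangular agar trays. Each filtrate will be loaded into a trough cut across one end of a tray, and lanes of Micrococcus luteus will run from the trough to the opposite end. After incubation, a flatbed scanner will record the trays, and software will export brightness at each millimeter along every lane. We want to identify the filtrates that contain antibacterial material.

The primary outcome will be inhibited length over the entire lane. Distance to first growth is insufficient because an indicator may thrive next to a source while being suppressed beyond it. Such a paradoxical zone would give an active filtrate a score of zero.

1. Lanes will be swabbed uniformly from a 0.5 McFarland suspension, about 2 cm apart, over the full available length, with both ends marked. Small loops will be avoided because their declining delivery resembles remote inhibition.
2. Replicate control trays of the same agar and age will receive uninoculated broth and identical lanes. A run will be repeated if these lanes grow unevenly.
3. Variation among controls will set the lower limit of normal growth, and uninoculated agar will define no growth. Intermediate readings will count as impaired. Every position will be classified and checked against the image.
4. Each affected segment will be logged by its start and end distances from the trough edge. Its length will be end minus start, with separate sums for complete and partial inhibition.
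5. Lanes growing better near the trough than farther along will be flagged. We will record whether the nearby growth is confluent or forms discrete colonies that may be resistant variants.
6. Flagged filtrates will remain candidates and be rerun with fresh inoculum, swabbed in both directions. A band recurring at a similar distance will support inhibition, whereas fading that tracks the stroke will indicate depletion. Serially diluted extracts will provide a further check for an inhibitory compound.

A filtrate will be declared inactive in this assay only if its lanes agree with the controls over their whole length. The simple gap will suffice where one clearing adjoins the trough and normal growth follows.

The pattern is sparsely documented, and its frequency in this system is unknown. We will report any occurrences without inferring mechanism or potency from them.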